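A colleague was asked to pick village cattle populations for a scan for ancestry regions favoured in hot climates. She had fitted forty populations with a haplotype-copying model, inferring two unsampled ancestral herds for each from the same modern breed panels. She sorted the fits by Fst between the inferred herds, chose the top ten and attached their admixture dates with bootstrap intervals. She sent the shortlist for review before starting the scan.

Sorting by source Fst is the customary shortcut, but it credits the model with differences it may be unable to see. If every breed is about equally related to both ancestral herds, even very divergent herds are hard to separate. Across real populations, that ordering can be nearly unrelated to expected accuracy. The shortlist should be rebuilt with donor contrast in view.

First, give each segment to its most probable herd, producing partial genomes a and b. Put aside populations where the minor herd receives almost nothing, as their Fst cannot be interpreted.

Next, calculate Weir–Cockerham Fst, written F, between the herds and between each herd and each breed p. Use the sample counts at each site, and total the numerators and denominators separately before dividing.

Then add the crucial missing quantity:

Rst = mean over breeds of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Obtain expected accuracy from the haploid probabilities X at G positions as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For diploid animals, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

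Consider the three numbers jointly. Poor accuracy with small Rst implicates the breed panels, particularly if the herds are well diverged. Poor accuracy despite large Rst suggests ancient mixing or very little minor ancestry.

Because the panels are shared, the fits can be ranked by Rst, although there is no pass mark. Near the bottom, see whether one breed is closest to both herds, and obtain dates by an independent method. A date can be far too recent even with a tight interval.

Finally, simulate admixture with the true sources removed from the donors, since expected accuracy assumes a correct model and tends to flatter poor panels. Shortlist the populations whose accuracy survives these checks. Rst has a narrow evidence base and leaves most variation in accuracy unexplained, so it should not decide alone.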